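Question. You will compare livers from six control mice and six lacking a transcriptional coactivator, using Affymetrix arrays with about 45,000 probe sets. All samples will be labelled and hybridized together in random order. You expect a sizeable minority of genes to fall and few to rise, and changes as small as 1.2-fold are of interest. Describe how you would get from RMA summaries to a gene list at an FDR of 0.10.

Model answer. Batch confounding is the obvious concern, but a single randomized run deals with it. More important is that the expected change runs mostly one way. A normalization that forces samples to share a distribution has to absorb such an imbalance somewhere, and probably does so by displacing unchanged measurements, by amounts that vary with signal strength. When replicates share the displacement, a test treats it as a real effect.

Here the falling target genes supply the imbalance, and RMA supplies the forcing. Stable, low-variance genes at some intensities could appear regulated, and might make up most of a long list of modest changes. The coactivator would be credited with targets it does not have.

RMA output can retain intensity-dependent skew, so I would inspect it before testing. I would plot the difference between group means of log2 expression (M) against their average (A), and also plot each array against a reference made of each probe set's mean, trimmed by 25% at each end. The bulk should follow M = 0.

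If it bends, I would remove the controls, leaving N probe sets, and rank these within each array. Four rounds of discarding the (N − 5000)/4 with the highest rank variance across all arrays, re-ranking each time, leave one invariant set of 5,000. For each array, I would fit lowess to M against A on that set alone, with span 0.25, and subtract the curve from every probe set. I would test once the plots had flattened.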